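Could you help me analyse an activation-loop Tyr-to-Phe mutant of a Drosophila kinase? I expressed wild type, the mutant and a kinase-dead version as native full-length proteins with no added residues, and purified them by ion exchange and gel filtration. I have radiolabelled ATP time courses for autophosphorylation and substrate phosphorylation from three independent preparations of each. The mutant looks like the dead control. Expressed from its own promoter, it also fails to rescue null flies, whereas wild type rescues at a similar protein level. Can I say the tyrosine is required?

Kinase assays report on the whole protein in the tube, including anything fused to it. That causes trouble when a partner such as GST or MBP affects a mutant differently from wild type, so that the verdict changes with the tag. In that situation, you would compare two tags and ideally untagged protein. Your proteins were made with no added residues, so no tag could have influenced their folding or their assay. The ordinary comparison is right, and you have no reason to build fusions.

1. Confirm that the reactions contained equal molar amounts of intact kinase, with the same ATP and substrate concentrations.

2. Fit a slope to the linear part of each time course. Treat autophosphorylation and substrate phosphorylation separately, and check that wild type stands well above the dead control in both.

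3. For each set of preparations, calculate relative activity as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate).

4. Report all three values for each readout, with their mean and spread. If the mutant is indistinguishable from background, give the detection limit instead of claiming zero activity.

5. Look over your gel filtration traces. A mutant that elutes like wild type is unlikely to be grossly aggregated, although subtler structural changes remain possible.

6. If relative activity is consistently near zero, state that the tyrosine is required for activity in vitro, as judged by phenylalanine substitution.

7. Present the flies alongside the biochemistry, showing the wild-type rescue and the protein levels. Failed rescue alone could reflect a regulatory defect, but here it agrees with a direct measurement on the native protein.

If the rates bear out your impression, go ahead with the claim. Saying that the tyrosine is phosphorylated would be a separate claim, for which you would need to detect the modification directly.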